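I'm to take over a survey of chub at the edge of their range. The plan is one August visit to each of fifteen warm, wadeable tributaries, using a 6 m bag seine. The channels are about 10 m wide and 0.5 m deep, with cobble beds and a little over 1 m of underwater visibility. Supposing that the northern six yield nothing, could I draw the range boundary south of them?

I'd be drawing a line from failures to catch something that has room to get out of the way. In that situation a zero can mean either absence or escape, and the catch alone won't tell me which. Evasion is probably why short nets overlook open-water fish that an observer can see.

My net leaves several metres of channel open, so chub could pass around it. Any resulting error would put the boundary too far south and leave real populations off the map. All I could honestly report is that none were caught.

Against a 3 m seine, snorkeling often detects chub two to three times as frequently, and it keeps an edge at roughly my visibility. Turning to that net doesn't avoid the cost of cloudy water, and deeper water helps only the snorkeler. I can't assume the same ranking for a 6 m bag seine, so I have a suspicion to test.

I'll use both methods on at least two visits, including tributaries known to hold chub. We'll snorkel first, before the bed is disturbed, covering 100 to 200 m upstream at 2 m per minute. If the larger net shares the weakness, sightings should repeatedly accompany empty hauls. I'll estimate each method's detection probability, and add northern visits until a run of misses would be unlikely.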